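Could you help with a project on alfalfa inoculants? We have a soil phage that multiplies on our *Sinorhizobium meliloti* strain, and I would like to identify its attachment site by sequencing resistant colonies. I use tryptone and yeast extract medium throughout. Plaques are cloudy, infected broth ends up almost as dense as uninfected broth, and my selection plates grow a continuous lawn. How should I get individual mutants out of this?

First find a medium in which the phage clears your parent strain. Rich medium may leave the receptor scarce, letting sensitive cells bury the mutants however carefully you streak.

Record growth with and without phage in your broth and in defined media that support *Sinorhizobium*. Divide infected by uninfected curve area, and choose a low ratio with visible clearing. Keep that medium for precultures, selection, purification and resistance tests.

The supporting evidence comes from *Pseudomonas*, and laboratories disagree, so verify clearing with your strain before scaling up.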